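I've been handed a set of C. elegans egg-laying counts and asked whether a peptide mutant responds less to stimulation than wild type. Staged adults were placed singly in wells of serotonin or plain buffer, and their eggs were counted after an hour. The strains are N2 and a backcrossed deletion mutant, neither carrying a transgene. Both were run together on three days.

My first thought is whether the tool could have harmed the neurons. That happens in optogenetic HSN assays, where homozygous wzIs30 spoils development in some worms, possibly more often in a mutant than in its control. There I would breed heterozygotes from transgenic fathers and inspect their HSNs.

These worms have no transgene, though, and the stimulus was bath serotonin, so there is no copy number to reduce. I'll use the counts as collected, compare the serotonin-minus-buffer increase between strains with day as a block, and report the difference with its confidence interval.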